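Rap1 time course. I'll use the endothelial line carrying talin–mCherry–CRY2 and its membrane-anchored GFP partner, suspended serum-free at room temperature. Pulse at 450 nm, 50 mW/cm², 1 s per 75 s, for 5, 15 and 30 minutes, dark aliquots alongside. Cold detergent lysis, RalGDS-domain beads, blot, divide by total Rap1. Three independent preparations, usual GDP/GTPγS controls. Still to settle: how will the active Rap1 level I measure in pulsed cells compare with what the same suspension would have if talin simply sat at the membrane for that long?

Let's start with what the beads see, which is Rap1 that is GTP-loaded at lysis and stays so through the cold pulldown. Rap1 can switch quickly, so if talin left the membrane between flashes, we could be sampling a trough. We therefore put two clocks side by side. CRY2 binds its partner within seconds of activation and lets go with a half-time of roughly five or six minutes, probably longer at room temperature. Over 75 seconds we lose only about 15% before the next flash tops it up. Each pulse delivers 50 mJ/cm², ample for CRY2 in a thin suspension. Release would have to be several times faster to give deep troughs, so talin is effectively parked there from the first pulse or two.

Now suppose talin recruitment did nothing. Could light alone raise the band? Our average irradiance is about 0.7 mW/cm², and the 30-minute dose is about 1.2 J/cm². Even if a centimetre of water absorbed all of that and lost no heat, it would warm by only 0.3°C, and real absorption is far lower. Flavins can make oxidants under blue light, but this is a small, widely spaced dose, unlikely to move Rap1 appreciably. We would expect pulsed and dark aliquots to match, since both share the suspension, temperature and serum withdrawal. Illuminated cells lacking the membrane anchor would confirm that if we wanted it.

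So we should measure about the same active Rap1 as we would with that talin held continuously at the membrane for 5, 15 or 30 minutes. The ripple in occupancy, roughly 10–15%, is likely below what the blot resolves, and needs no correction. We can run it as planned, shielding the dark aliquots from room light and lysing promptly at a consistent interval after the last pulse.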